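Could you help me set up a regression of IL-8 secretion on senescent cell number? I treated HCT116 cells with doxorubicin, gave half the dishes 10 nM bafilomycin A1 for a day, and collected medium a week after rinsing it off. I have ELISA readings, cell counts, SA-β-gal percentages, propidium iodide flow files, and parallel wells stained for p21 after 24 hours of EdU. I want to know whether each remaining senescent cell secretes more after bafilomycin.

Build your senescent cell count without SA-β-gal. Bafilomycin can leave that stain nearly blank a week after washout in cells that otherwise look senescent, which would inflate secretion per senescent cell. Instead, multiply each dish's count by the fraction that is enlarged, p21-positive and EdU-negative, setting size and p21 cutoffs at the untreated 95th percentile. Cross-check against the number of single cells above 4C DNA content, then fit the regression. This score needs validation, so first confirm that it roughly matches SA-β-gal in the doxorubicin-only dishes.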